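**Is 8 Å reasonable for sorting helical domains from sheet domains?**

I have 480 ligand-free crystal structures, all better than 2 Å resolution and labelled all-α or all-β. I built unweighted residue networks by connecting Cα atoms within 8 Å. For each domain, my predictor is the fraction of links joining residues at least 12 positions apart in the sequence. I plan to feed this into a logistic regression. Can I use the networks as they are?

**Best answer**

Yes, 8 Å is a sensible choice here.

That distance causes trouble when the predictors are mean degree and mean clustering coefficient. At 7–8.5 Å, both helices and sheets are full of triangles, and those averages overlap heavily between classes. The remedy then is to scan the cutoff, since the same averages separate the classes in a narrow band around 5.5 Å.

Your predictor, however, counts links between residues far apart in sequence, and does not depend on triangles. Helices devote many contacts to residues within a turn or so, while paired strands often bring distant parts of the chain together. An 8 Å cutoff captures that difference, so carry on:

1. Check each domain for missing residues, and keep one Cα position per residue. Take sequence positions from the full chain sequence, because file numbering can contain jumps and insertion codes.
2. Count each link once, and treat consecutive residues the same way in every domain.
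3. Calculate f = L/E, where L counts links spanning at least 12 positions and E counts all links.
4. Divide the domains into training and test sets, keeping each family entirely on one side so that close relatives cannot inflate the score.
5. Fit P(all-β) = 1/[1 + exp(−(a + bf))] on the training set. You should expect b to be positive.
6. Apply a decision threshold fixed beforehand, such as 0.5, to the test set, and report accuracy for each class separately.
7. Inspect the mistakes. Small domains made of short hairpins, for example, can have few long-range links despite being all-β.

The resulting accuracy applies to the two classes you trained on. A domain containing substantial amounts of both helix and sheet would still be forced into one of them.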